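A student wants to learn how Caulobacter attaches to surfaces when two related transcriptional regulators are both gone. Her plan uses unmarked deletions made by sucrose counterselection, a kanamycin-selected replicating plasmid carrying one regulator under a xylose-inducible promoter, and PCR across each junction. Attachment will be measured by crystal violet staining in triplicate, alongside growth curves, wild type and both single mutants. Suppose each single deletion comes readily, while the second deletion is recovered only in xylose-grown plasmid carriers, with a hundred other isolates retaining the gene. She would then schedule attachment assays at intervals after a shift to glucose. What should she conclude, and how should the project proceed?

Recovering the second deletion only when a regulator is supplied suggests synthetic lethality, but strictly it shows that the double mutant could not be recovered by this procedure. Chance is a poor explanation for a hundred isolates retaining the gene. A faulty deletion construct or a lethal polar effect is also unlikely, since each single deletion comes readily and the plasmid permits the double.

Every candidate, however, had to form a colony on sucrose. Besides killing cells that retain sacB, sucrose at the usual few percent is an appreciable osmotic stress for a freshwater bacterium. Related regulators that influence attachment could plausibly share a role in envelope maintenance, so a double mutant might grow in ordinary medium yet die on the selection plate. Induced plasmid carriers would survive, giving exactly the pattern described. True lethality remains quite possible, but these counts cannot separate the two.

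The distinction matters because depletion is a less clean way to study attachment. Residual expression from a multicopy plasmid may obscure the phenotype, and holdfasts made before the shift will persist. Xylose and glucose are also nutrients, and nutrition influences holdfast production. If the cells are dying, reduced crystal violet staining could simply reflect lost growth. A viable, plasmid-free double mutant would avoid most of these risks.

Before scheduling the time course, she should grow the complemented double mutant without kanamycin or xylose, plate it on ordinary sucrose-free medium, and patch for kanamycin sensitivity, with a plasmid-carrying single mutant alongside to show how readily the plasmid is lost. If PCR confirms plasmid-free double mutants that arise readily and grow uniformly, the pair is dispensable, and those strains should go into the attachment assay. If only the control loses the plasmid, she can conclude that at least one regulator is needed in that medium and proceed with depletion, interpreting attachment only before growth falters.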